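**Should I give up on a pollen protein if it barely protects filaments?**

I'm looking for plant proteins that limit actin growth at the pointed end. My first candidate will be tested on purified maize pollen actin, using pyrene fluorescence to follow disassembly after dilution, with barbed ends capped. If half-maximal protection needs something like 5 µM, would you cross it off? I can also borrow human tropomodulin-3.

**Best answer**

I'd first give it growing ends to act on. Human SH3BGRL and SH3BGRL-3 protect purified skeletal muscle actin poorly, but inhibit its pointed-end growth with about 100 to 250 times less protein. Tropomodulin-3 shows no comparable split there. That doesn't tell us how pollen proteins behave, though a similar split would make you cross off exactly what you're seeking.

For a 5 µM midpoint, test final concentrations of 0, 50 nM, 500 nM and 5 µM. Borrow the muscle-actin recipe: preincubate with 0.8 µM filaments and 8 nM capping protein, add 2 µM monomers (8% pyrene-labeled) in polymerization buffer, and compare starting slopes. Run 0.2 µM tropomodulin-3 alongside.

When neither protein inhibits, begin by checking the barbed-end caps. When only yours fails, look for additional filaments by microscopy before rejecting it, because their growth could obscure inhibition.

Cross it off if halving growth also takes about 5 µM. If the nanomolar doses inhibit strongly, keep it, titrate both proteins against growth and disassembly, and publish a labeled midpoint for each assay.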